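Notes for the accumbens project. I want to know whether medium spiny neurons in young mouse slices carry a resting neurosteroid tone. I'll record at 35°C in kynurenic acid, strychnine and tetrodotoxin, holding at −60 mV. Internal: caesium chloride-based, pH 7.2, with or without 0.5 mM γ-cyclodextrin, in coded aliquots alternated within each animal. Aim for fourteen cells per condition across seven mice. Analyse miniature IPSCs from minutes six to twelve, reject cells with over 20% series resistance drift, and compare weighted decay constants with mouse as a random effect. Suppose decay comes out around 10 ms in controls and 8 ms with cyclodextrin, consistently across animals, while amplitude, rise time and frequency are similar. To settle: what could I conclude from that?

From break-in, your neuron fills with caesium chloride and, more slowly, cyclodextrin. By six minutes, the soma and proximal dendrites should have received enough to draw steroid from the membrane around their GABA-A receptors. Chloride loading and washout can themselves alter decay, but both groups experience them over the same window. Incomplete equilibration would tend to shrink your difference.

The cell might also lose membrane lipid to the cyclodextrin, or have its receptors directly perturbed. That would need to speed decay by 20% while sparing amplitude and rise time, which seems unlikely here. The gamma form accommodates neurosteroids well but extracts cholesterol poorly compared with methyl-β-cyclodextrin, which is usually applied at several millimolar for that purpose. Selectively faster decay is just what losing a steroid that prolongs channel opening should produce.

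You could reasonably conclude that the result supports a resting neurosteroid tone in these slices, prolonging miniature IPSCs by about 2 ms, or 25% over the depleted value, without needing ongoing action potentials. That may be a slight underestimate, and it doesn't identify the steroid, its source or its level in vivo. Showing that finasteride pretreatment occludes the effect would strengthen the attribution, but your reading is sound.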